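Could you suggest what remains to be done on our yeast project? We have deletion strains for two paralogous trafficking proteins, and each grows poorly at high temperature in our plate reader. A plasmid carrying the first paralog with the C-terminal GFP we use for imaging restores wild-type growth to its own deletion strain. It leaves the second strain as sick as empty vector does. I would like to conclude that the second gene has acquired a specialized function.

The deciding experiment is to repeat the failed complementation without GFP. Call your first paralog A and the second B. A tag can lower activity or hinder binding, and what remains may be ample for A's normal role but inadequate for B's. Full complementation of the A deletion therefore cannot validate the negative result, even on the same plate.

1. Clone untagged A and untagged B with the backbone and promoter used for the fusion. Maintain the plasmids by selection. If you need fluorescence, express it as a separate protein.
2. Transform each deletion strain with empty vector, untagged A, untagged B or A-GFP. Include wild type carrying empty vector.
3. Grow independent transformants together at the restrictive temperature. Compare each growth rate with both wild type and the matching unrescued deletion, so that partial recovery is visible.
4. Immunoblot cultures grown under those conditions, using an antibody that detects both forms of A. If the fusion is scarcer, dose could explain its failure.
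5. Interpret the B deletion using untagged A. If growth recovers, A can substitute at that expression level. If untagged A is adequately expressed and complements its own deletion, yet fails where B succeeds, you have evidence of a B-specific function. If those controls fail, the question stays open.
6. Assess B replacing A separately, and do the same for any other phenotype. Substitution can work in only one direction or for only one readout.

Tagged and untagged proteins often agree, and a successful rescue by a fusion still counts. Evidence for misleading failures is limited and gives no frequency for yeast, so your side-by-side comparison is the check. Until then, write: "A-GFP complemented loss of A but not loss of B. Whether untagged A can replace B remains to be tested."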